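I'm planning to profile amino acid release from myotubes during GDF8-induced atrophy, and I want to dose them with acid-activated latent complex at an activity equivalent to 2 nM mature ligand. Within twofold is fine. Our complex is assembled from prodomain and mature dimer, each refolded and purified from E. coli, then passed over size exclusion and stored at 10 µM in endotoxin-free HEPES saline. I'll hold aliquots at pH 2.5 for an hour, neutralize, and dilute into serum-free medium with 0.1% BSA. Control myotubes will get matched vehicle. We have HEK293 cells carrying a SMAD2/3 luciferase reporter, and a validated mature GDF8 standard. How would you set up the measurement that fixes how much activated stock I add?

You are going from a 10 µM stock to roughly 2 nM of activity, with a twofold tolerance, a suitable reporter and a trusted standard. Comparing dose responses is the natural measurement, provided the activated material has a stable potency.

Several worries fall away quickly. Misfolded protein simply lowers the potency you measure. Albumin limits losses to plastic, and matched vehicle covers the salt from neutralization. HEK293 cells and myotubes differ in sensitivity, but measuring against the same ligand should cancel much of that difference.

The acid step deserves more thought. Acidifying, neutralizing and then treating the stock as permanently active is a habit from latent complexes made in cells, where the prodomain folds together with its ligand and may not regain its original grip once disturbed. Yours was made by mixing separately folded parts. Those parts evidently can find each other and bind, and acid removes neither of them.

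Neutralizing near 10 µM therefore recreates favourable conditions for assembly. Would that make the dose wrong, though? I cannot tell from these facts whether any latency returns, but you are dosing by measured activity. Whatever is lost before the sample reaches the reporter is already included in its potency, provided the myotube dose is handled the same way. Your activation procedure can stay as it is.

The calibration would mislead if acid released something other than GDF8 that also drives SMAD2/3. Both components were purified from E. coli, which makes no TGFβ or activin, so there is no such ligand to release. Going from 10 µM to a few nanomolar also dilutes the neutralization salt by a factor of thousands. You can assign the signal to GDF8.

Activate, neutralize and dilute as planned, then run threefold dilutions in triplicate beside the mature standard and a vehicle blank, all in your BSA medium. Read the non-saturating points off the standard curve, multiply by their dilution factors, and add the volume that gives 2 nM equivalents. A stock reading 5 µM, for example, needs 0.4 µL per millilitre. Check that the dilutions give similar estimates, and keep the same interval between neutralization and dosing. I am confident this will meet your twofold tolerance.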